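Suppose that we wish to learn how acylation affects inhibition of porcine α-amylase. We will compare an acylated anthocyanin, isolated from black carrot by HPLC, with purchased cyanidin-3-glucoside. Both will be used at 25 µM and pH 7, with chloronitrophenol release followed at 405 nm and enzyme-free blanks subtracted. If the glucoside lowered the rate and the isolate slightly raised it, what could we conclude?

The samples differ in origin as well as structure, and both remain in the cuvette during measurement. Substances that accompany a compound through purification may change the detector's response to the product. Background subtraction cannot remove an effect that appears only once product is present.

Here an inflated signal from the carrot isolate would make it look inert or stimulatory, and we would wrongly credit acylation with abolishing inhibition.

Black carrot preparations can in fact overstate chloronitrophenol release enough to hide inhibition, whether acylated or not and even after HPLC. The role of accompanying substances is unproven, and results vary between laboratories. The faster rate is therefore a warning to check this preparation, and supports no ranking yet.

First verify the anthocyanin concentrations. Measure product standard curves with and without each preparation at matched pH, and use the matching slope if they differ. This correction has not been validated, so also measure rates by calorimetry. Equilibrate 1 mM substrate at 37 °C, alone or with 100 µM of either pigment, and inject enzyme once to about 5 nM. Look for reduced initial power and a prolonged reaction with similar total heat. Repeat at 25 µM, and if the isolate inhibits there only by calorimetry, rank the pair by that method.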